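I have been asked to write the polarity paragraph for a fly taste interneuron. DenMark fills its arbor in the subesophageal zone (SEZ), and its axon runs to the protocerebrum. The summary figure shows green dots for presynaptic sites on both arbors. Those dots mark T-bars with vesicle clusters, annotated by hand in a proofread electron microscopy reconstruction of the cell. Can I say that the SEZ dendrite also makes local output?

I would hold that claim back if the dots were fluorescence from the UAS-DenMark, UAS-Syt-eGFP stock. That reporter can stain the SEZ green with unrelated drivers, so I would first need to see it in flies without Gal4. These dots, however, represent structures seen by electron microscopy inside the traced cell, and stray GFP expression cannot have contributed to them. No reporter control is needed for this claim. I will describe the SEZ arbor as dendritic with local output sites, cite the T-bars as evidence, and report the protocerebral terminals too.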